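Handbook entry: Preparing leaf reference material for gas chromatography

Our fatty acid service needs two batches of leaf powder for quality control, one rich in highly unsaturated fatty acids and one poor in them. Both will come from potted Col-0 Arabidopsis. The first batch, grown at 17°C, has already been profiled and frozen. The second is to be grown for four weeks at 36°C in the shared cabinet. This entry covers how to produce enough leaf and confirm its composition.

The hot batch depends above all on keeping relative humidity (RH) at 80% or higher. At an ordinary 60%, expect stalled or dead plants even in moist soil, probably because the leaves lose water faster than the roots supply it.

1. Run the cabinet at 36°C with a logger at plant height, and confirm at least 80% RH. A reading taken while it is cool does not show what it can hold when hot. If it falls short, add a humidifier or vented covers and recheck the temperature, since either can alter it.
2. Calculate the vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. This measures the air's drying power, which at 36°C is about 2.4 kPa at 60% RH and 1.2 kPa at 80%. Give future cool batches a similar deficit so that they are comparable.
3. Grow seedlings for seven days at 17°C so that they are established before transfer. Continuous light at 120–150 µmol m⁻² s⁻¹ is suitable.
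4. Move them to 36°C and maintain the humidity throughout. Look for new leaves, because stalled plants are a poor source of acclimated tissue. Keep seed stocks elsewhere, as these plants will be sterile.
5. Collect expanded rosette leaves after 25–30 days. Major changes in 18-carbon fatty acids can take over a week, so early harvests understate the shift.
6. Run fatty acid methyl esters by gas chromatography and calculate the double bond index as Σ(mol% × number of double bonds)/100. Expect about 1.5, against about 2.4 for the cool batch.

The 80% minimum rests on limited experience, so try one tray before sowing the full batch. Record the logged humidity with the temperature on the batch sheet.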